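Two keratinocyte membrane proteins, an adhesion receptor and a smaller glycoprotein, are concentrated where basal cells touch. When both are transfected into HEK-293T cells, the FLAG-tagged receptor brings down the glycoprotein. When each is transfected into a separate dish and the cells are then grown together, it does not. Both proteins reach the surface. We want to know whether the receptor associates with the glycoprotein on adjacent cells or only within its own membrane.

Start from what produces a band. A complex must assemble, survive lysis and follow the receptor onto the beads.

Three arrangements could do this. The receptor might hold glycoprotein in its own membrane (cis), capture it from a neighbour (trans) unaided, or capture it from a neighbour only when it also has glycoprotein alongside it.

Co-transfected cells touch each other, so they permit all three. Separate transfection removes both the first and the third. A cis-only complex and a cis-dependent trans complex therefore predict the same pair of blots. Repeating or crosslinking cannot distinguish them, because neither restores the missing protein.

It follows that the receptor cell must contain glycoprotein, and that the neighbour's copy must be separately recognisable.

1. Check expression in the tissue, including low levels, and check the host line for endogenous glycoprotein. Shared expression makes the third arrangement more plausible.
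2. Make Myc and HA versions of the glycoprotein, placing the cytoplasmic tags clear of binding motifs. Never put the HA version into receptor cells.
3. Transfect these populations, keeping receptor and HA levels comparable.

| Mix | First population | Second population |
|---|---|---|
| 1 | Receptor | HA version |
| 2 | Receptor + Myc version | HA version |
| 3 | Myc version | HA version |
| 4 | Receptor + Myc version | Empty vector |

4. After about 24 hours, trypsinize, mix and co-culture for 48 hours.
5. Also grow and lyse the populations of mix 2 apart, then pool the lysates.
6. Precipitate FLAG, and blot inputs and precipitates for all three tags.
7. Divide HA signal by recovered receptor, since only HA must have come from a neighbour. A positive must exceed mix 4 and the pooled lysates, with mix 3 clean.

Signal in mix 2 alone supports the third arrangement. Signal in mixes 1 and 2 makes added cis glycoprotein unnecessary. If both are blank, trans association was undetected under these conditions.

Evidence for cis dependence is thin and its frequency is unknown, so mix 2 is your check. A positive proves neither direct binding nor a role in skin.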